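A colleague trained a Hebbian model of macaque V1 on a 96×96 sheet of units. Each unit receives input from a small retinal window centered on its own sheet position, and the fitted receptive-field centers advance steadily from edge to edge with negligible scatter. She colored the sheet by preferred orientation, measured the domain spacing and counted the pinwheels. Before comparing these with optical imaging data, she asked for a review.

Her analysis is appropriate. A colored sheet misleads when position on it does not track position in the image. That happens in topographic ICA, where distant patches of the sheet can view the same spot with different orientations, so clustering has to be tested with each unit plotted at its receptive-field center. Here the input windows impose smooth global retinotopy, and the fitted centers confirm it. Replotting in visual space would return essentially the same picture. She can go ahead and compare her spacing and pinwheel counts with the imaging data.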